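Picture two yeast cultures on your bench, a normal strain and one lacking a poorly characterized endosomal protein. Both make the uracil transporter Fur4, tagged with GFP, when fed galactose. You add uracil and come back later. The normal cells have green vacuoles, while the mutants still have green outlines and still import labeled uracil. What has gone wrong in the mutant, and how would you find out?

The amount of transporter at the surface reflects both departures and returns. A lasting outline can therefore mean that Fur4 rarely leaves, or that it leaves, escapes sorting to the vacuole and comes home.

Many of you would start by adding cycloheximide to everything. But Fur4 stops detectably returning in that drug, even in vps37Δ, an ESCRT mutant that ordinarily recycles it efficiently. You could see perfectly normal clearance and dismiss a real sorting defect.

To watch the return journey, switch off the gene instead. After ninety minutes of galactose, give twenty minutes of glucose and measure uptake. Take away carbon for about an hour, until the outlines vanish. Now feed one half glucose, and the other half glucose plus cycloheximide at 0.1 milligrams per milliliter. Photograph and assay at three, ten, thirty and sixty minutes, dividing each uptake by its value before starvation and multiplying by a hundred. Include vps37Δ, whose outlines and activity should reappear with glucose alone. Normal cells destroy the cargo, so they cannot show you that the assay works.

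Once you have seen the drug prevent that recovery, put it to work. Begin again with Fur4 on the surface of both your original strains. Start endocytosis with either uracil, at forty micrograms per milliliter, or cycloheximide, and watch for up to two hours. Draw the cycloheximide data as log percent initial uptake against time. Is the mutant's line flatter? Suspect slow departure. Do the slopes match, despite the delay with uracil? Suspect extra returns, though a mild departure defect could escape you.

Those were different triggers, so also look for normal ubiquitination at the surface, and for unchanged 5-fluorouracil sensitivity when you add your deletion to an ESCRT mutant. And remember that the evidence for this block is narrow and its mechanism unknown. Retest it for any other cargo or inhibitor, and don't conclude that recycling needs a newly made protein.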